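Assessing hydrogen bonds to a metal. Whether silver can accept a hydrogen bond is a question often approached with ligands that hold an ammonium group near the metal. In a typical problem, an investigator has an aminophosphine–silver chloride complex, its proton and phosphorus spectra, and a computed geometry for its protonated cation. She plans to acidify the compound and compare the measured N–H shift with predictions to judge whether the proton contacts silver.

The comparison first requires a sample that retains silver. Triflic acid, the natural route to the cation, can expel AgCl even when cold. Instead, add one equivalent of HCl in CD₂Cl₂ under dry ice cooling. Warm from −70 °C toward −50 °C until proton-decoupled ³¹P spectra reveal Ag–P coupling, watching for decomposition and going no higher.

Then model the ammonium dichloroargentate zwitterion, since added chloride apparently keeps silver bound. That assignment rests on calculations for one ligand. Compute both N–H···Ag and N–H···Cl conformers, because a downfield proton alone cannot distinguish them.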